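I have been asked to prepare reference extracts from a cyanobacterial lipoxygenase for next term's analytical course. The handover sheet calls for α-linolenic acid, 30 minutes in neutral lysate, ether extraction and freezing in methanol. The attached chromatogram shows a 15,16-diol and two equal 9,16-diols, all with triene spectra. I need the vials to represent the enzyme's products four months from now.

Above all, I should change the storage solvent. Those diols suggest a 15,16-epoxytriene, and I cannot assume it disappears in seconds as leukotriene A4 does. Some apparently persists through this sort of incubation and workup. Months in methanol could turn it into a 1:1 mixture of 9-methoxy-16-hydroxy diastereomers, which the students would credit to the enzyme. I would have run a trapping reaction without meaning to.

I will keep acid exposure low, dry the extract and take off the ether without warming. The stock will go into about 1 mL of dry acetonitrile under argon at −80°C, in an amber vial with a PTFE-lined cap. Any methanol used in derivatization must come off quickly.

Will that preserve it? The chemistry is reasonable, but the precaution is unproven, and the epoxide's longevity is inferred from a single enzyme system. I will record a profile on day one and repeat it before term, alongside one portion kept in methanol. If the pair builds up only there, I will confirm it by GC/MS and label it a solvent artifact.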